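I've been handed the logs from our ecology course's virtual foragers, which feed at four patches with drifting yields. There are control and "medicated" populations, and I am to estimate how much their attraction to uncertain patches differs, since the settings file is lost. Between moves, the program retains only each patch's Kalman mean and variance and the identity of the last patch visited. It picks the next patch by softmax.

Do I need a longer choice history? I would if these foragers had habits lasting several moves, as people do. Those habits mimic uncertainty avoidance, and a treatment weakening them can hide reduced exploration. But this program's repetition can depend only on its last patch, so a previous-choice bonus covers it completely.

I'll fit the usual model, P(i) ∝ exp[β(μ_i + φσ_i + ρ·1[i was last])], using the Kalman means and standard deviations. I'll let β, φ and ρ differ between populations, check recovery, and report the difference in φ.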